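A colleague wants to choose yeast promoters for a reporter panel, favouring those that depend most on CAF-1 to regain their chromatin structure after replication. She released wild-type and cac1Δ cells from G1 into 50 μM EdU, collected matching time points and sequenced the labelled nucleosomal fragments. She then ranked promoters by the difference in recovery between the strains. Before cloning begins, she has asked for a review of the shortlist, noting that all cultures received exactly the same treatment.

The cloning should wait, because the same treatment may have stressed only one strain. In cac1Δ, 50 μM EdU can trigger the checkpoint and seriously obstruct S phase, although the unlabelled mutant replicates roughly on schedule. Her ranking could therefore reflect troubled replication as well as missing CAF-1. Later harvests would still contain stressed cells. Support for this sensitivity is only qualitative, so she should examine DNA content and Rad53 phosphorylation with and without EdU.

I recommend rebuilding the ranking from an isotope shift in both strains. She should grow them with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy, then apply alpha factor for 90 minutes in heavy medium and 60 in light medium. After release at 23°C without EdU, she should fix samples between about 33 and 80 minutes. Centrifuging the purified MNase fragments in CsCl will resolve replicated heavy-light from unreplicated heavy-heavy DNA for sequencing.

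Once early heavy-light reads show similar spreading from origins in both strains, she can rank promoters by how much the deletion delays convergence between the two fractions.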